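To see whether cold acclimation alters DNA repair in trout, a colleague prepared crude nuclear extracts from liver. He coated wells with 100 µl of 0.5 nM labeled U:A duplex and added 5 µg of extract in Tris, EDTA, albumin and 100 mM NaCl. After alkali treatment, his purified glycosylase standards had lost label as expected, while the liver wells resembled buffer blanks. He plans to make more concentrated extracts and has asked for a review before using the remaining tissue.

The most useful change is to put competitor DNA in the reaction. Nuclear extract brings many DNA-binding proteins, and his wells offer them little except the substrate. They probably cover it, so even an active extract can look dead. Expect weak excision at low loads and increasing inhibition above roughly 0.5 µg per well. Concentrating the extract would likely make matters worse. Salt and albumin are not reliable protection, and purified standards cannot reveal the problem.

He should retest the existing extracts as follows.

1. Add herring sperm DNA to every sample and standard, beginning at 1 µg/ml.

2. Vary its concentration at the largest planned extract load. Keep the smallest amount that gives maximal cleavage and does not shift the standards.

3. Expose some wells to extract, then add excess purified glycosylase before the alkali step. If they are cleaved less than wells that received only enzyme, the substrate is probably still obstructed.

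4. Fit the standards to y = A·exp(−Bx) + C, where y is retained signal, x is enzyme activity, and A, B and C are fitted constants. Calculate sample activity from x = −ln[(y − C)/A]/B, leaving out readings close to the plateau.

5. Dilute each extract in series and compare fish only where activity is proportional to protein. If activity per microgram drops as the load rises, repeat step 3. If it is proportional but low, consider U:G substrate, which is typically processed about five times faster than U:A.

6. Verify that lesion-free duplex stays intact. Uracil glycosylase inhibitor should remove most of the activity if UNG is the dominant enzyme.

The threshold rests on narrow evidence, and the proteins responsible have not been identified. Extra substrate or DNA carried over from the liver may raise it. Steps 2, 3 and 5 will show him what holds for trout.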